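The FLAG tag packs seven charged residues into a length of eight. A peptide bearing it can be cyclised by one ring-forming enzyme yet left open by another, ProcM, possibly because of that charge. With the more neutral HA tag, ProcM closes the ring. To an enzyme, a tag is part of the reactant, and tolerance in one pairing says little about the next.

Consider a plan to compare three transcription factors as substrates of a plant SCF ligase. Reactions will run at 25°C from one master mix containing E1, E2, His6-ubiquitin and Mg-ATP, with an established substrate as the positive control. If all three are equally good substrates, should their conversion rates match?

One tagged reactant must work in several pairings, and added bulk or charge can obstruct one fit without touching another. Ubiquitin corresponds to the FLAG peptide, although here the changing partner is the protein receiving it. A sensitive transcription factor would react slowly and be wrongly dismissed.

The rates need not match. With at least one SCF ligase, His6-ubiquitin strongly suppresses modification of one substrate while sparing another, so a shared mix and a working control cannot guarantee fairness. For the plant enzyme this is only a suspicion. Settle it by running weak and strong substrates with equal concentrations of tagged and untagged ubiquitin, keeping the E2 fixed. Improvement of the weak one alone would reveal bias. Because substrate antibodies can follow the reaction, no replacement tag is needed, and the ranking itself should use untagged ubiquitin.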